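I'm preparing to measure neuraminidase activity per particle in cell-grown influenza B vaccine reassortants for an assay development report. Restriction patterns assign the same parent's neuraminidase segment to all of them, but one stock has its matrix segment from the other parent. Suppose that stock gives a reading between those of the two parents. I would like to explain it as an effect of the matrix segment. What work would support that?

A quick write-up could credit the matrix segment with activity that really comes from a neuraminidase mutation, or from some particles carrying the other parent's enzyme. Your restriction patterns exclude neither. In egg-grown influenza A vaccine reassortants, sequencing occasionally uncovers both parental versions of a digest-typed segment and nearly always finds amino acid differences. Cell-grown influenza B should get the same check before you assign a cause.

The main job is to sequence the exact passage used in the enzyme assay. Include all eight segments, the comparison stocks and the parents you actually hold. Look for substitutions, then go through the raw Sanger traces wherever the parental sequences disagree. Paired peaks at several such sites in a segment indicate a mixed sample.

Should they appear, repeat from a fresh extraction with a no-template control to tell a mixed stock from a handling error. If they recur, plaque purification is worth trying first. Genotype several of the resulting subclones and assay each one.

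Single peaks exclude mixture only down to your detection limit, so measure that with known blends of the parents. Enzyme activities in the linear range should add, letting you calculate the hidden share required: f = (observed − A)/(B − A). Use the parent assigned to the neuraminidase segment for A and the other parent for B. If A were 100 units, B were 300 and your stock read 180, f would be 0.4. A detection limit of 0.1 would then let you dismiss mixture, whereas an f near or below the limit would leave it open.

Then assay independently derived reassortants with each matrix segment. Subclones cannot separate a segment from their founder's mutations, and separate crosses need sequencing because they may share mutations too. If activity follows the matrix segment across verified clones, with no common substitution to explain it, put that conclusion in the report. If only the original stock and its descendants show the shift, describe it as a property of that lineage.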